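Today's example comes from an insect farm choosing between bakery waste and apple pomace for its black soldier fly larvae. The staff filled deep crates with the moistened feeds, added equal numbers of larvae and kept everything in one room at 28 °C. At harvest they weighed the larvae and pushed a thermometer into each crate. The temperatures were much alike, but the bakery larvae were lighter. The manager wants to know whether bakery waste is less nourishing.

We cannot tell yet. Moist, unsterilised feed in bulk makes its own heat, and each feed does so on its own schedule. Neighbouring crates can be more than 20 °C apart partway through rearing and still agree at harvest, so those lighter larvae may have overheated days earlier. Before you blame nutrition, repeat the run, probe every crate's core at least daily from filling, and plot the readings beside daily larval weights. If the temperature curves separate, report the weight gap as the joint effect of the feed and the conditions it created.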